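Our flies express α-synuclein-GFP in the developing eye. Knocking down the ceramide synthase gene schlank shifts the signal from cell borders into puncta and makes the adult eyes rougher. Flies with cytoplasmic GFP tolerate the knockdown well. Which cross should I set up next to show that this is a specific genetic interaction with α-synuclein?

Cross in a plasma membrane-anchored GFP, using the same driver at comparable expression, and confirm that it is harmless alone. In yeast, disrupting sphingolipid synthesis makes even this inert protein form puncta and sometimes impair growth, while cytoplasmic GFP remains unaffected. Your present control would miss that. The yeast evidence may not carry over to flies, which this cross will check.

Score puncta and roughness separately, with and without knockdown, and compare the changes between constructs. Shared changes suggest general trouble handling membrane-targeted proteins. Only a larger α-synuclein response supports possible specificity.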